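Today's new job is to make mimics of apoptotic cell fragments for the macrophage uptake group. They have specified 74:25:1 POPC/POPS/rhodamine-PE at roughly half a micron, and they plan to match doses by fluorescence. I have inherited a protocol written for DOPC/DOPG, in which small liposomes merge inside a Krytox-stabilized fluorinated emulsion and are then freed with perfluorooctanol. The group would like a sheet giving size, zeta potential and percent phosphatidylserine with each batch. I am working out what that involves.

The percent phosphatidylserine is the hard entry, because I cannot copy it from my recipe. With DOPC/DOPG, this process retains DOPC and the dye about a third as well as DOPG, so the DOPG share can more than double. POPS might be enriched too, but I cannot assume the same factor. Rhodamine-PE is anionic and is still poorly retained, so charge will not tell me. These lipids need their own calibration.

1. I will settle the fusion conditions, beginning with 5.4 mM lipid, 20 mM Mg²⁺ and two volumes of FC-40 with 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Mixing takes three minutes at about 29,000 rpm. At 13,000 rpm, I would drop to about 3 mM lipid.
2. After release, I will look for particles under 200 nm. Unfused liposomes would muddy the analysis, so I need to fix that first.
3. I will submit the input and a trial product for LC-MS with internal standards. Each lipid's r is its standardized output/input ratio divided by that of POPS.
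4. I will divide 74, 25 and 1 by their respective r values and scale the answers to sum to 100. If POPC and dye did turn out to have r near one third, I would start with 88.8:10:1.2.
5. I will make the calculated mix plus one on either side, recording yields. The back-calculation is unproven, and retention may move when the ratio does.
6. I will measure the finished composition and put that on the sheet. Zeta potential against extruded POPC/POPS references in matching buffer is only supporting evidence, given possible Krytox or Mg²⁺ carryover.

Their dosing plan needs attention as well. The amount of dye per lipid may change during preparation, so I will tie fluorescence to the measured lipid content of each finished batch.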